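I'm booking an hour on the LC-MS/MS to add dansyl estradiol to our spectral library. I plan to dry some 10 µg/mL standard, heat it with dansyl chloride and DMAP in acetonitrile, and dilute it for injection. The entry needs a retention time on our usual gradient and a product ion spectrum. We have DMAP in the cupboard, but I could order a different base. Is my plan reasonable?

A hasty verdict would reject DMAP and delay your entry for no benefit. Its drawback arises when estradiol must be measured near the quantification limit. Compared with carbonate, it yields about a third less signal with dansyl chloride and under half as much with pyridine-3-sulfonyl chloride. Salt-free trace assays should use quinuclidine in acetonitrile, which roughly equals the buffer, although DMAP keeps a slight edge with the aryl fluoride MPDNP-F.

You need only a retention time and a spectrum, and your standard is concentrated. The derivative is the same compound whichever base makes it, so a smaller peak elutes at the same time and breaks into the same fragments.

Derivatize as planned, evaporate, and dissolve in mobile phase, diluting enough to avoid overloading the column or detector. Run a reagent blank to distinguish your product from dansyl background. Then inject the standard, note the retention time, and collect product ions from the protonated derivative, recording the collision energy. Go ahead with the DMAP you have.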